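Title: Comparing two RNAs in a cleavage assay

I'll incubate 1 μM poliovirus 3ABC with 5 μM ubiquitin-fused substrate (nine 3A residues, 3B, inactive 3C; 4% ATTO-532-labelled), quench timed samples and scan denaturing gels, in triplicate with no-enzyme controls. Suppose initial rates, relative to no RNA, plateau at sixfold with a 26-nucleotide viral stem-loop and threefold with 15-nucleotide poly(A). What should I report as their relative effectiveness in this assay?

The gel follows conversion of fluorescent substrate into product, and dividing each initial rate by the rate without RNA gives the stimulation. Because the substrate's own 3C is inactive, cleavage comes from the added 3ABC, with the no-enzyme controls accounting for background breakdown. Both titrations reach a plateau, so you are comparing the maximum effect of each RNA, and the lower value for poly(A) is not due to adding too little.

Could the ubiquitin or the dye be responsible for the difference? Either might alter how readily the substrate is cut, but the same substrate is present with both RNAs and without RNA, so any constant effect on rate cancels in the ratios. To distort the comparison, a tag would have to respond differently to the two RNAs. Ubiquitin is a small, roughly neutral protein with no appreciable general affinity for RNA, and a hydrophilic dye such as ATTO-532 is an unlikely source of such selectivity. Nothing described points that way, and your claim concerns cleavage of this substrate in this assay, so the tags give no reason to discount the result.

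The ratio of the plateaus is 6 divided by 3, or 2. Give each plateau with its uncertainty from the triplicates, and carry those errors into the ratio. This measures maximal stimulation, whereas potency would come from the concentrations giving half-maximal effects. The RNAs differ in length, sequence and structure, so the comparison applies to these two molecules without assigning the difference to one feature.

Report that, at saturating RNA, the 26-nucleotide viral stem-loop stimulated cleavage sixfold and the 15-nucleotide poly(A) threefold, making the stem-loop about twice as effective in terms of the maximal initial rate under these conditions.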